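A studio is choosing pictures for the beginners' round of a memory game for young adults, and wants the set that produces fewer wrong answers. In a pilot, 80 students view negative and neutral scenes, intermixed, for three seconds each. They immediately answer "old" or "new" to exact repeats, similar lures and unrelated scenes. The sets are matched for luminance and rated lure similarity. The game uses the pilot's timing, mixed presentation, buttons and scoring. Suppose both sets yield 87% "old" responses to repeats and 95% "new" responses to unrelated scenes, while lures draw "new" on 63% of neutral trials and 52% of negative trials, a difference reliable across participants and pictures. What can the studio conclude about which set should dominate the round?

The studio wants fewer wrong answers, so begin by counting them. Both sets produce 13% errors on repeats and 5% on unrelated scenes. A lure wasn't shown before, so calling it "old" is wrong, and that happens on 37% of neutral trials and 48% of negative trials. Nothing elsewhere offsets those eleven points.

You might wonder whether negative scenes blur memory for detail or simply make people readier to say "old". The matching rates on the other trials argue against a general shift in willingness, although they don't settle the mechanism. The game penalises the mistake either way, so the choice needn't wait for an explanation.

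The pictures could differ in more than emotion, but luminance and rated similarity are matched, and reliability across pictures makes a few awkward items an unlikely cause. Any remaining difference travels with these sets into the game. Emotional material might fare better after a long delay, or with a "similar" button, but the game keeps the pilot's timing, buttons and scoring. Students are also a reasonable stand-in for young adults.

Intermixing does more than balance the order, since it makes the scenes compete for attention. Letting one set dominate changes that competition, and rare negative scenes might stand out more. However, fewer negative neighbours should, if anything, leave more attention for neutral scenes. Adding neutral pictures could increase confusion if they share subjects, but that is a modest risk with distinct scenes. Neither effect gives a good reason to expect a reversal.

The studio should let the neutral set dominate the beginners' round. If lures make up a third of trials, expect about 18% errors on neutral pictures against 22% on negative ones, with the saving depending on how many pictures are swapped. Just avoid near-duplicates among the scenes to be remembered. I'm confident about the direction of the advantage, though its exact size could shift with the final mix.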